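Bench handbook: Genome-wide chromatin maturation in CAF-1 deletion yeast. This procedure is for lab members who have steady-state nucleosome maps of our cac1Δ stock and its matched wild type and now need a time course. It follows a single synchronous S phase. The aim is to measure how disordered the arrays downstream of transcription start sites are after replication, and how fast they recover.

Maturation data come from marking DNA as it is copied, isolating it and mapping its nucleosomes at increasing ages. The mark must therefore leave replication undisturbed in each strain. Release into 50 μM EdU meets that requirement in wild type, but can cause checkpoint activation and severe S-phase disruption in cac1Δ. Waiting longer only yields older stressed cells.

1. Grow both strains at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. This choice matters most, since isotopes preserve DNA chemistry. Deuterium helps short fragments separate.
2. Add alpha factor for 90 minutes in heavy medium to synchronize the cells.
3. Filter, wash and maintain arrest for 60 minutes in light rich medium, allowing precursors to turn over.
4. Wash and release into light medium at 23°C without EdU, so that copied DNA becomes heavy-light.
5. Fix about every five minutes from 33 to 60 minutes, and at 80, adjusting to cover your strains' S phase.
6. Digest with MNase and purify the DNA to obtain nucleosomal fragments.
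7. Load into CsCl at 1.4 g per gram of Tris-EDTA. Separate by density in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
8. Take about 20 fractions, then dialyse and sequence the heavy-light and heavy-heavy pools. The latter is your unreplicated reference.
9. Verify that early heavy-light reads peak at origins and spread alike in both strains. Firing is stochastic, so calculate age as the one-sided distance from isolated origins containing half the reads, divided by 1.6 kb/min.
10. Compare promoter-aligned peaks between pools, using dinucleosome lengths as confirmation. Expect nascent mutant spacing to widen by about 5 bp in mid S phase, then mostly recover.

Enrichment is only around sixfold, and the first five minutes are missed. The EdU problem is known qualitatively from one mutant. Before adopting lower doses, pulse-chases or EdU in other assembly mutants, test replication and checkpoint status with and without label.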